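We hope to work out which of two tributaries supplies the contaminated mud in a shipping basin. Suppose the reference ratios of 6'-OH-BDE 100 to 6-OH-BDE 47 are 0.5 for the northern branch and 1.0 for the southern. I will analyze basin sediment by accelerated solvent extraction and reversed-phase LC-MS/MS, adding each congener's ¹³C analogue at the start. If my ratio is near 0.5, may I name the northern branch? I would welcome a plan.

Your ratio comes from two compounds that behave differently during analysis. Ordinary isotope dilution serves 6-OH-BDE 47 well. But 6'-OH-BDE 100 and its label each yield a second peak shortly before the parent, which ordinary integration leaves out. This has been seen within one laboratory's procedure, of the same type as yours.

For that congener, use every injection's labeled channel to place both peaks. Divide the combined native area by the combined labeled area, and construct the calibration likewise. Keep single-peak integration for 6-OH-BDE 47.

Next comes the step that could reverse your conclusion. Spike blank sediment with both native compounds and their labels before extraction, and calculate each relative recovery as measured/added. Expect about half for 6'-OH-BDE 100, even with the peaks combined. That is enough to make southern mud look northern.

Report both recoveries, and compare basin and tributaries on the same footing. Run sediment from both branches alongside the basin samples, with identical extraction and summing, and base the attribution on those freshly measured ratios.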